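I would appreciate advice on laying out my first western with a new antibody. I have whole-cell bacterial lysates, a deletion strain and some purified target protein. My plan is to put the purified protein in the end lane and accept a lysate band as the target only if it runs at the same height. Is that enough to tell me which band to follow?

That rule could reject the right band. E. coli whole-cell lysate makes the protein CfaB run above its purified standard, so treat a shift as possible for your target too.

Mix purified protein into deletion-strain lysate prepared in your samples' buffer at their cell density. Run this beside the pure standard, starting with 500 ng of purified protein in each, and include deletion lysate alone. Load equal volumes. Follow the band that matches the added protein in the mixture and is missing from the deletion lane.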